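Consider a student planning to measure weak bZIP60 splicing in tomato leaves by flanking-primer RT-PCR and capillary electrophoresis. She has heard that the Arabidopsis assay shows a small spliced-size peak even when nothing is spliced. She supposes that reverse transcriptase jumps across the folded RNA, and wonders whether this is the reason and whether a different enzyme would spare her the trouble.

In Arabidopsis, genomic DNA also yields the peak, so it can arise without reverse transcriptase. Its cause remains unsettled. The double hairpin at the splice site may generate it during PCR, but trace contamination or a co-migrating product could also explain it. Whether tomato behaves alike is unknown, and the controls are cheap. The student should keep her enzyme and add a no-template tube and replicate tomato genomic DNA, matched for unspliced template, to the same PCR and capillary run. Provided the no-template tube is clean, she should accept only leaf peaks that clearly exceed the genomic signal.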